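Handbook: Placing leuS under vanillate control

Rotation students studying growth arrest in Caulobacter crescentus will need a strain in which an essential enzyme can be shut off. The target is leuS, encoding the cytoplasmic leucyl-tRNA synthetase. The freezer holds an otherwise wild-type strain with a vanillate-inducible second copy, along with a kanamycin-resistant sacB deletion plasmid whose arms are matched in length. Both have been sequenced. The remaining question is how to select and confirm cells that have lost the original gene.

Use the standard PYE procedure. The similar-looking OpgH depletion is built in M2G with inducer because it can be unrecoverable in PYE, perhaps because cells with altered periplasmic glucans tolerate low osmolarity poorly during selection. That concern extends reasonably to other envelope and osmotic homeostasis genes. LeuS charges tRNA in the cytoplasm and the parent has a normal envelope, so there is no such reason to accept slower growth on minimal plates.

1. Work at 30°C and add 0.5 mM vanillate to all construction media. The second copy must already be expressed when the native gene is lost.
2. Electroporate the plasmid and let the cells recover in PYE for two to three hours, which gives resistance time to develop.
3. Spread on PYE with 25 µg/ml kanamycin and wait two to three days. The plasmid cannot replicate in this host, so the antibiotic selects for integration.
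4. Grow two separate integrants overnight without kanamycin, allowing cells that undergo a second crossover to survive.
5. Plate dilutions on PYE with 3% sucrose to eliminate cells that still express sacB.
6. Patch survivors with and without kanamycin, and keep the sensitive ones. Resistant survivors have usually inactivated sacB while retaining the vector.
7. Amplify the locus from about two dozen candidates with primers external to the arms, because excision can either restore or delete the gene. Expect something near an even split. If no deletion appears, examine whether the induced copy supplies enough enzyme before running more reactions.
8. Wash confirmed mutants and spot serial dilutions with and without vanillate. Growth should depend on the inducer, and continued growth without it suggests leaky expression or a regulatory mutation.
9. Store two independent isolates at −80°C, so that any surprising phenotype can be checked in both.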